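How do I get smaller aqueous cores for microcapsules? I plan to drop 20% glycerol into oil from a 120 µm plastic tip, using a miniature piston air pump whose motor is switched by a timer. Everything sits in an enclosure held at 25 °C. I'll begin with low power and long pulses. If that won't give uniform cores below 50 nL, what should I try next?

Best answer: Viscosity drifting with temperature is the standard suspect with glycerol, but your enclosure rules that out.

Notice that your timer controls when the motor runs, whereas flow begins only once enough force has accumulated. With a delay like that, turning the drive down probably makes the wait both longer and less consistent. You then need a long pulse to be sure of any output, and that sets a floor on its size.

Your piston has to pump up the air line until the liquid can bulge into the oil. I suspect that low power will inflate your smallest reliable core, and make the tip seem too wide.

Try a hard, brief pulse. With a diaphragm pump, watery liquid and a roughly 110 µm glass tip, full pressure for 10 ms or less gives about 25 nL, while gentler settings manage only about twice that. This rests on one device, and your pump and thicker liquid may behave differently.

To find out, set full power and 10 ms, lengthening the pulse if nothing emerges. Then shorten it in 1–2 ms steps, sizing five drops each time, until they turn irregular. Compare the smallest stable size with your low-power result, and back off the power if you see jetting.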